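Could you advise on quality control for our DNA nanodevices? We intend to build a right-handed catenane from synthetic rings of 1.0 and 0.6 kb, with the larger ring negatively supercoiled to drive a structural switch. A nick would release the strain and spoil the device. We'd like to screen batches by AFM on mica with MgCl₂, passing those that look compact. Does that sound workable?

It may be, but validate the pass rule first. Small right-handed four-node catenanes made by Xer recombination can look more clustered after nicking, and more open when supercoiled, following Mg²⁺ deposition. Your design may behave differently, but the risk is that you would pass the spoiled batches.

1. Reserve one supercoiled batch. Deliberately nick half, give the remainder an enzyme-free incubation, and match their purification. Establish both states by electrophoresis.
2. Mount the pair using identical DNA amounts, buffer and adsorption time. Wash and scan in 20 mM HEPES pH 7.4, 3 mM NiCl₂, sampling every 0.5–1 nm.
3. Have someone who doesn't know which is which grade the shapes of about 100 devices each, spread over three depositions. Include devices whose strands cannot be followed.

Keep your rule if the intact devices are clearly more compact. If they aren't, you could explore whether 30 minutes of deposition from the nickel buffer tells the pair apart. Until one protocol does, release batches on their gel results.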